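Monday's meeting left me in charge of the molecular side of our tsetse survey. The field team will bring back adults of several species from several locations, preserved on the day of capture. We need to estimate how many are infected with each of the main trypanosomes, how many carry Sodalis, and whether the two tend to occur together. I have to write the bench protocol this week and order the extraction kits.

Grinding everything would cover every organ, but what would a band mean? PCR cannot distinguish an established parasite from a digested one. Meal DNA reportedly survives up to eight days in the abdomen, and flies feed roughly every three, so even choosing hungry-looking ones will not protect me. Heads apparently clear within a day, which would cut residue positives by up to eightfold.

So I will use heads with the proboscis attached. I hesitate over T. brucei and Sodalis, which mainly live elsewhere, but this piece contains foregut and salivary ducts. It yields both, along with T. vivax and T. congolense, and T. brucei turns up much more than its life cycle would lead me to expect.

Each fly needs a wing fray score, a fresh blade, freezing and crushing of the head, and a column eluted in about 60 µL. I will amplify ITS1 and the Sodalis haemolysin gene, then fit separate logistic models for each trypanosome using Sodalis, sex, age and a combined site-and-species factor.

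The clearance evidence is slim, so I will test some matching abdomens, remembering that extra positives could be residue or immature infections. My results will approximate infection without proving transmissibility.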